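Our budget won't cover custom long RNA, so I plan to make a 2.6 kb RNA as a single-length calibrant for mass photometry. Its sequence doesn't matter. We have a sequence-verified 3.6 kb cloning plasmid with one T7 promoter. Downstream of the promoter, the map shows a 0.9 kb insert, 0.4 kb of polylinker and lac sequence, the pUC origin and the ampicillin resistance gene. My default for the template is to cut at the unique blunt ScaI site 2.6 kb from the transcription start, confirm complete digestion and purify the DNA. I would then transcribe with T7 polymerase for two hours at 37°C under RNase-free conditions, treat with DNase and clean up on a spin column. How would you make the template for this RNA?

The proposal handles the ends of the template well. Complete digestion prevents transcription around uncut circles, and a blunt end avoids the spurious initiation associated with 3′ overhangs. A few untemplated nucleotides would add only about 0.1% to the mass, and RNase-free handling addresses degradation.

A single length also requires that the polymerase reach the cut. After 1.3 kb of insert, polylinker and lac sequence, it must cross the pUC origin, which encodes its own RNAs. One of these, RNA I, ends at an intrinsic terminator consisting of a hairpin followed by a run of uridines. In the standard pUC arrangement, a polymerase travelling from lac toward the ampicillin gene meets it in the working orientation, and T7 polymerase can stop at such structures. The efficiency here is unknown, but I would expect some RNA of roughly 1.8 to 2 kb alongside the full-length product.

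That shorter RNA would survive DNase, pass through the column cleanup with the product and appear as a second mass peak. Sequence verification and complete digestion offer no protection against it.

Cutting before the origin would give only about 1.3 kb, while gel purification would cost yield with every batch. Since the sequence is unimportant, replacing the template for the price of two primers is more attractive.

I recommend amplifying 2.6 kb from within a long protein-coding sequence in any verified plasmid you have or can borrow, using a proofreading polymerase and a forward primer carrying the T7 promoter followed by GGG. Choose a stretch without an internal T7 promoter, hairpins followed by T runs, or the T7 pause and termination motif ATCTGTT. Purify the amplicon, transcribe as planned, and confirm a single RNA band on a denaturing gel before calibrating with it.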